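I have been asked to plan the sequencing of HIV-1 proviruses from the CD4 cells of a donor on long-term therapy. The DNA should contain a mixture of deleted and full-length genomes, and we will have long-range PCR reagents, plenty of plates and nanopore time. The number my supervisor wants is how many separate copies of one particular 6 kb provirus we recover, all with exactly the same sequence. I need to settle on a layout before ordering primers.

The usual approach is limiting dilution, and its flaw is that I would fill many wells, most of them empty of provirus. Can I avoid that here?

If I wanted a catalog of distinct proviruses, I could. I would pre-amplify in bulk, tag with unique molecular identifiers, and run four ten-cycle rounds with bead cleanups. That gives enough DNA for nanopore sequencing and keeps long products without size fractionation.

But my job is to count identical copies. Pre-amplification gives one original molecule several identifiers, so I would have to merge matching sequences, and real identical copies in the same tube would merge with them. Read counts could not restore the number. Recurrence across reactions would show that several copies existed, but each reaction could conceal more.

Separating the molecules before amplification preserves exactly what I need, so the wells are worth it. I will dilute until fewer than about 30% of wells are positive, amplify and sequence those, exclude mixed wells, and count the wells containing our 6 kb sequence.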